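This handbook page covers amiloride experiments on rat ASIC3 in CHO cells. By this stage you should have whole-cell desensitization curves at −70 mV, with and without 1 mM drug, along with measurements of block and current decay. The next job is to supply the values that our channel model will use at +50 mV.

Amiloride's shift of steady-state desensitization nearly vanishes at positive voltage, where pore block weakens, although its other gating effects remain. Reusing the negative-voltage shift can overestimate it about fivefold.

1. Record control and drug curves at both voltages. Match calcium and pipette solutions and interleave controls, because calcium strongly reduces the shift and batches vary.
2. From pH 8, condition for 20 seconds and test at pH 6, applying drug only during conditioning. Try longer conditioning, since amiloride slows equilibration.
3. Space points 0.05–0.1 units apart near the control midpoint, because only about 0.1 unit of shift may remain. Keep acidic points in case more survives.
4. Fit normalized current to 1/[1 + 10^(n(pH50 − pH))] and compare control-minus-drug midpoints. Leave n free, as amiloride flattens the curve.
5. Measure block, decay and the pH 7 to pH 6 current ratio at each voltage, because one gating effect cannot stand in for another.
6. Inspect drug-free gating before using mutants to assign sites. E79A removes the shift but alters desensitization itself, so binding may be intact.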